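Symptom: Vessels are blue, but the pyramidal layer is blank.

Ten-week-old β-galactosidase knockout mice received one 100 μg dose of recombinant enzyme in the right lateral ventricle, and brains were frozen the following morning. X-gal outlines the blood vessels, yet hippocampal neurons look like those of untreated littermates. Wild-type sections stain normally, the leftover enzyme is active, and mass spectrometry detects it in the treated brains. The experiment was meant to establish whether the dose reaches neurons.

Likely cause: The brains were collected too soon. After a single ventricular dose, activity is mainly perivascular for the first day, and hippocampal neurons take about 48 hours to stain. Mass spectrometry shows that enzyme is in the tissue without showing that neurons have accumulated it. Slow transport through the brain might account for the lag, but the mechanism is unproven.

Remedy:

1. Repeat the experiment with the same dose and collect at 48 hours. This is the change that matters most. Record the existing slides as inconclusive for neuronal delivery.

2. If mice are available, add a group at 72 to 96 hours in case arrival is slower in your animals. This window is an extrapolation. Skip further first-day samples unless you are studying onset or the path of spread.

3. Estimate losses during the longer wait from the surviving fraction, 2^(−t/H), where t is time and H is the intracellular half-life. At about nine days, the value in fibroblasts, expect to lose around a seventh in two days and a quarter in four. Neurons may degrade the enzyme at another rate.

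4. Grade CA3 and the other neuronal layers independently of vessels. Match the pattern against wild type, and count only color above that of untreated knockouts.

5. If staining is still confined to vessels, try a later collection before increasing the dose or blaming uptake.

6. Run a Western blot on unstained tissue. Mostly mature enzyme, about 20 kDa lighter than what you injected, points to lysosomal delivery in cells of unspecified type.

Limits: Evidence for the timing is sparse, and 48 hours may not be the peak. A more sensitive assay might detect neuronal enzyme earlier. The wait need not apply to bulk distribution assays or after repeated doses, and other enzymes, species or routes need their own pilot over several days.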